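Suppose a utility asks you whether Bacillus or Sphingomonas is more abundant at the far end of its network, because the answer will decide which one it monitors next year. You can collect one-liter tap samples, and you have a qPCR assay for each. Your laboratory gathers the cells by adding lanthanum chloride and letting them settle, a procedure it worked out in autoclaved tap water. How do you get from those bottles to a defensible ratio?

Put sodium bicarbonate in first, at 20 mM, which is 1.68 grams per liter. Your field samples haven't been autoclaved, and lanthanum by itself may leave their bacteria unconcentrated. Alkalinity is the probable reason, but simply setting the pH somewhere from 7 to 9 won't rescue you.

Now add lanthanum chloride to 0.2 mM, mix for twenty minutes and settle for sixty. Remove the top nine tenths, keeping some, and homogenize what remains.

Can you just divide one signal by the other? You can't, because even with bicarbonate you may catch nearly all of one species and under half of another. That could reverse your ranking.

Support for this recipe is still thin, so spike each organism into the utility's unautoclaved water at 0, 10 and 20 mM bicarbonate, in replicate. Divide the copies in the flocs by those in both phases. A tenth means failure, and persistently poor capture means you should filter instead. Finally, measure each organism's overall recovery against a directly extracted spike, correct each count separately, and take your ratio.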